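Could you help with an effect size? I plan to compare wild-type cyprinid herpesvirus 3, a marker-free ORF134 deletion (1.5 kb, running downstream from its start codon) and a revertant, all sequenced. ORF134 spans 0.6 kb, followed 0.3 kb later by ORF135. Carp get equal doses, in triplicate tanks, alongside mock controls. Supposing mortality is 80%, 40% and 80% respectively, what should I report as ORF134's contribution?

Let's draw what the virus actually carries into a carp cell. We put the ORF134 start codon at zero, so the gene ends at 0.6 kb and ORF135 begins at 0.9 kb. Our deletion runs to 1.5 kb. It therefore removes ORF134, the whole intervening region and 0.6 kb of ORF135, or all of that gene if it is shorter.

Now we follow the infection. Whenever the mutant would normally make either product, it lacks an intact template. Leaving out a marker avoids interference from an inserted promoter, but cannot help with missing coding sequence. Depending on its orientation, ORF135 loses either its beginning or its end, and we should presume it is disrupted. Could that be harmless? It could, but nothing here shows it, and ORF135 might account for none, some or all of the attenuation.

Does the revertant rescue our interpretation? It restores both genes together, so its 80% mortality argues against stray mutations elsewhere without telling us which gene matters. Sequencing simply confirms that we made the overlapping deletion.

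We can report that deleting the 1.5 kb region affecting ORF134 and ORF135 lowered mortality by 40 percentage points, a relative risk of 0.5, and that reversion restored it. We cannot assign ORF134 a contribution from these data. Before using fish, we should redesign the mutant with a change confined to ORF134, such as early stop codons, confirm normal ORF135 expression, and compare it with its own revertant.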